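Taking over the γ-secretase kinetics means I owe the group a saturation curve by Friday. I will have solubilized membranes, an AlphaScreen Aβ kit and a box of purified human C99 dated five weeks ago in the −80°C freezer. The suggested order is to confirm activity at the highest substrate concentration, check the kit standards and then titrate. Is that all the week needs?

The date on the box is what catches my eye. Five weeks is well past the week or so after which frozen C99 is said to become especially troublesome, at least in one assay built like ours. Low-substrate readings scatter and the curve lags or steps, yet the top stays high. Both suggested checks could pass and leave me with a false Km.

My first choice is to make C99 and use it at once. To fall back on the box, I would need evidence from actual reactions: three at 0.1 µM, with inhibitor blanks, each read at three twofold dilutions. Every dilution would need standards with the same C99 content, and I would keep Aβ in the linear range even if that left C99 above 5 nM. Disagreeing replicates, or back-calculated concentrations that drift beyond replicate error, would rule the box out. Otherwise I could use it tentatively, pending one comparison with fresh protein.

There is time for a purification, so I will finish one on Wednesday and set up the curve directly afterward.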